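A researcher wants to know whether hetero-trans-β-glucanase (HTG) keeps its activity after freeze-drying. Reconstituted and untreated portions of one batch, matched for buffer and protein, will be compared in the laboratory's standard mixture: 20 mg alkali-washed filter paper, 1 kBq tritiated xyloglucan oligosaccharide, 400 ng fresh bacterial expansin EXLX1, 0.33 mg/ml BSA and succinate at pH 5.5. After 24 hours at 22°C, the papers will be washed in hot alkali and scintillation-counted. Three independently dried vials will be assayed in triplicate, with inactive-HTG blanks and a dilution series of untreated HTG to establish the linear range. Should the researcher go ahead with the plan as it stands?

The quantity required is the activity of dried HTG relative to untreated HTG. The enzyme cleaves cellulose and joins it to the labelled oligosaccharide, so the test is whether radioactivity remaining on the paper tracks the amount of working enzyme equally in both samples.

First, consider whether the expansin could supply a signal or conceal damage. EXLX1 loosens cellulose and can improve access to it, but it does not form the covalent bond being measured. It is added fresh and equally to both samples, so it cannot replace lost HTG activity. Any background associated with it also appears in the inactive-HTG blanks.

Next, consider adsorption. Dilute enzyme can be lost on paper and tube walls, and denatured protein in a dried sample might otherwise act as a blocker. Here, total protein is matched and BSA is present at 0.33 mg/ml throughout, which should swamp that difference. Xyloglucan-derived material can also cling to cellulose, but hot alkali removes noncovalently held label while leaving the cellulose-linked product, and the blanks measure whatever escapes washing.

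The remaining question is whether 24 hours allows the reaction to plateau, making a partly inactivated sample look intact. With only trace acceptor, depletion is conceivable. However, the dilution series tests exactly this, showing whether less enzyme gives proportionally fewer counts under the same conditions. Reading the dried samples within that range gives a valid measure of retained activity. Three separately dried vials capture variation in drying, while the triplicates capture assay scatter, and using one batch suits a comparison of before and after.

The researcher should therefore go ahead as planned. None of these possibilities escapes the existing design, and there is good reason to be confident that it will reveal any substantial loss. The result is the blank-corrected activity of each dried vial as a percentage of the untreated activity, averaged over the three vials.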